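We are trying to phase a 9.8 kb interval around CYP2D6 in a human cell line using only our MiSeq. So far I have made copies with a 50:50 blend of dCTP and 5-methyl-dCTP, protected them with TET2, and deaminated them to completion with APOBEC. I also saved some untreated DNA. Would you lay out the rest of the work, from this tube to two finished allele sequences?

The choice that matters most is to include 5-methyl-dCTP in your next PCR as well. It looks unnecessary now that the molecules are marked, yet templates of this size can give little or no product with normal dNTPs and amplify well with it. It still pairs with G, so the marks are retained.

1. Pick a long-range polymerase that reads through uracil and incorporates 5-methyl-dCTP, ideally with nucleotides supplied separately. Use primer sites that resist conversion or convert predictably.

2. Assemble 50 µl containing converted DNA, enzyme, 1× buffer, about 2 mM total magnesium and 0.3 µM of each primer. Add **100 µM 5-methyl-dCTP and 100 µM dCTP**, with 200 µM each of dATP, dGTP and dTTP.

3. Prepare a twin reaction with 200 µM dCTP and no analogue. The rescue rests on sparse, qualitative evidence, and these amounts are starting points, so check it in your hands.

4. Heat to 94 °C for two minutes. Cycle at 94 °C for 15 seconds, your annealing temperature for 30 seconds, and 65–68 °C for 10–15 minutes, adapting to the enzyme. Methylated product may require stronger denaturation.

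5. Withdraw gel samples from both tubes between cycles 15 and 30. Use the lowest cycle number giving sufficient 9.8 kb product. If there is too little, change the methylated proportion before the extension temperature. Do not count on cooling alone.

6. Make short-read libraries from the product and your untreated DNA, which lets you restore the original bases. Allow at least 100-fold coverage per template.

7. Confirm that about 40–60% of cytosines converted, count distinct patterns to estimate template numbers, and assemble each template. Remove chimeras, which switch haplotype partway along.

8. Build each allele's consensus from at least ten templates, since each will carry around seven substitution errors.

Leftover amplicon is artificially methylated, which may affect later cloning or restriction digests.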